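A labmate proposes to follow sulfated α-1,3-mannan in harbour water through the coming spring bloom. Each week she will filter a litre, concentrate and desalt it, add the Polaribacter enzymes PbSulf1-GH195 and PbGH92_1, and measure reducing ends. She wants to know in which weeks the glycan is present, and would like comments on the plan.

Her plan cannot yet distinguish absent mannan from a failed digest. These enzymes can apparently stall in unpurified Conticribra weissflogii medium, on slim evidence, and whether they do in seawater concentrates is unknown. She should add equal, near-target amounts of pure mannan to concentrate and buffer, then compare the gains over unspiked digests. She also needs a dilution series to establish sensitivity. If the gains match and sensitivity suffices, she can keep her preparation and report negatives as "not detected", stating the limit. If not, those weeks are inconclusive, and she should purify and concentrate by narrow-window anion exchange and retest with the spike.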